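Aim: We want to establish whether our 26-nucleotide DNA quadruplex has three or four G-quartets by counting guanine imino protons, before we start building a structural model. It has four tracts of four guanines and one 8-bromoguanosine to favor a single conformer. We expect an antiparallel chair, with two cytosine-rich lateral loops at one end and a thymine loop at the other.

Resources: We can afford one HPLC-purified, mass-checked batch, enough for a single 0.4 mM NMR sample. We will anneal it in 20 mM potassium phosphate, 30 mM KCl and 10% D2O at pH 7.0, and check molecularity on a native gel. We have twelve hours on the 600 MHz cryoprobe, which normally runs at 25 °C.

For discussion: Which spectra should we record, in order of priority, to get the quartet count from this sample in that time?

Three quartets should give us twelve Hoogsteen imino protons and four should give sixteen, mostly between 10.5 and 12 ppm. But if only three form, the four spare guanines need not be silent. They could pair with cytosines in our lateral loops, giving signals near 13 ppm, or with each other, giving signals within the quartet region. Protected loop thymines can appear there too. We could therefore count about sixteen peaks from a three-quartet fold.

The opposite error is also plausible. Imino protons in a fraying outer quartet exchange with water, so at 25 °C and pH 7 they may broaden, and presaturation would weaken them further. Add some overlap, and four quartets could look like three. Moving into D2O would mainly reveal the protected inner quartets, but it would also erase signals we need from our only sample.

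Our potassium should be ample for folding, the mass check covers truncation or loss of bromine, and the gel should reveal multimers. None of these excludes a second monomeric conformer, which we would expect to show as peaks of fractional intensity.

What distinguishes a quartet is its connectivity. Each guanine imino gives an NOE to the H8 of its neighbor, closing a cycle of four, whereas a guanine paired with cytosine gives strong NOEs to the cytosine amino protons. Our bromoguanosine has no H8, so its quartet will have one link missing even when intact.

But could an intact quartet give no imino signals to connect? Our two cytosine-rich loops share one end, so they could pair and stack on that outer quartet. Pairing raises cytosine's pKa, and near pH 7 such pairs might switch between protonated and neutral forms. At an intermediate rate, this could broaden all four neighboring iminos into the baseline, leaving a convincing three-quartet NOESY. Cooling might not slow the switching enough, whereas changing pH should push the pairs toward one state.

Our first priority is therefore about four hours of 1D spectra at 25 °C without presaturation, taking the folded sample from pH 7.0 through 6.5, 5.8 and 5.0 to 4.5. We should not reanneal between points, since that could change the conformer mixture, and we should check that the aromatic fingerprint persists, since an acidic count only applies if the fold survives. We then integrate the Hoogsteen region where it is fullest against a resolved single proton. The remaining time goes to a NOESY at that pH, to separate quartet guanines from loop signals.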